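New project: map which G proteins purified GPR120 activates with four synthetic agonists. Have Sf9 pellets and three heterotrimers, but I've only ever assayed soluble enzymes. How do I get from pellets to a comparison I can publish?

Treat the receptor as an exchange catalyst and measure GTP turnover with GTPase-Glo. The unfamiliar part is keeping it active, so work cold and keep detergent in every purification buffer from solubilisation onwards.

Lyse the pellets hypotonically with protease inhibitors, wash the membranes and solubilise for two hours in 1% LMNG with 0.1% CHS. Affinity purify in 0.01% LMNG with 0.001% CHS, then collect the monodisperse size exclusion peak. Wash out any stabilising agonist thoroughly.

Start with 0.5 µM each of receptor and heterotrimer, 5 µM GTP and 5 mM MgCl2 at room temperature. Use 10 µM TUG-891 as a reference to find a linear time window for each G protein, then run full agonist curves. Include no-agonist, no-receptor and compound-only controls with matched DMSO. Avoid ordinary BSA, which carries fatty acids and binds these ligands.

For publication, use three independent receptor preps and report apparent potency and maximum response relative to the reference within each G protein, since their intrinsic turnover differs. State the receptor isoform and detergent, and validate any unresponsive heterotrimer with a known partner receptor.

If signals are weak, move into nanodiscs and drop the detergent. Do the same before calling any agonist selective, because even LMNG/CHS may hide one G protein response to one ligand while the rest look healthy. Repeat the panel there, ideally from the same prep, with its own no-agonist baselines. Confirm the main differences by BRET in cells. A response that stays missing in lipid and cells supports selectivity.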